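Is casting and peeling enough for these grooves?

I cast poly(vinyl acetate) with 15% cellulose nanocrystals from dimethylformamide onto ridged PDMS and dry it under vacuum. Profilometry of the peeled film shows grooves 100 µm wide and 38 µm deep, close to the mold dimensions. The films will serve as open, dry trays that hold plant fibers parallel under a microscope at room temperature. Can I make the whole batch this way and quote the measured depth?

Yes, cast, dry and peel, and quote your profilometer depth. This composite causes trouble when it is soaked and thermally bonded to a cover, because channels that were only cast then keep roughly a quarter to a half of their depth. For those devices, you would press the dried film on its mold at 90 °C for an hour before demolding. Your trays stay dry, open and at room temperature, so the grooves you measured are the grooves you will use. Pressing would only add work and make them somewhat shallower.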